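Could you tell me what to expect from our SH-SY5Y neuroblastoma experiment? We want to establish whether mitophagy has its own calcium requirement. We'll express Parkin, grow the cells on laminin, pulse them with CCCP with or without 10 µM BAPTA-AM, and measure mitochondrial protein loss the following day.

Your endpoint relies on shared machinery, and a drug that also slows that machinery gets its target too much credit. In neurons, T-type calcium channel blockers also shrink the voltage spike that opens other channels, probably inflating the T-type share of calcium entry.

Your shared machinery is general autophagy. I'd expect less protein loss with BAPTA-AM, but suspect it will exaggerate any specific requirement. In Parkin-expressing RPE1 cells, 10 µM suppresses autophagic flux itself, whereas 5 µM inhibits mitophagy without detectably doing so.

Your line needs its own titration. Try vehicle, 2.5, 5 and 10 µM, with and without CCCP, and blot LC3-II with and without 200 nM bafilomycin A1 for two hours. Interpret protein loss only at doses where bafilomycin adds about as much LC3-II as it does in vehicle.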